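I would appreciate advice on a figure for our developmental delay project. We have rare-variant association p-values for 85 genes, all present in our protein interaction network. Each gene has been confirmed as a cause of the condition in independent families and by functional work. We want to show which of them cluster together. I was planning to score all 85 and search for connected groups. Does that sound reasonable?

Yes, use all 85. A list that long causes trouble when it is simply the top of an underpowered scan. Many entries are then null genes, and HotNet2 can join them into convincing but largely false modules. In that setting, you would limit the input to genes with a false discovery rate under 0.5, or the best 20 if fewer passed.

Your genes have each been independently confirmed, so the list has no uncertain tail to trim. Shortening it would only remove real members and break up real clusters.

Proceed as you intended. Give each of the 85 a starting heat of −log p, give the rest of the network none, and run HotNet2. Show the groups obtained under its four edge thresholds, and indicate which hold together throughout.

Include the genes that join no cluster in a side panel. Their isolation does not weaken the evidence that they cause disease, since the network may be incomplete or they may act through separate processes.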